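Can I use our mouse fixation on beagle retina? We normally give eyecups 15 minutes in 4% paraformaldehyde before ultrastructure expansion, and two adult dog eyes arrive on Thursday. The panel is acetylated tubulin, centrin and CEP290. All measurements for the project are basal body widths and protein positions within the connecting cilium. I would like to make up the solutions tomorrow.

Yes, keep your 15 minutes in 4% paraformaldehyde. Brief fixation becomes a problem in dog retina when you need the outer segments, which break and swell unevenly. That work calls for 3 hours in 4% followed by 24 hours in 2%. Your measurements all lie in the basal body and connecting cilium, and both are adequately preserved by the short schedule. Anchor, gel, denature and expand as usual, then confirm that centrin sits inside the axoneme and CEP290 outside it.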